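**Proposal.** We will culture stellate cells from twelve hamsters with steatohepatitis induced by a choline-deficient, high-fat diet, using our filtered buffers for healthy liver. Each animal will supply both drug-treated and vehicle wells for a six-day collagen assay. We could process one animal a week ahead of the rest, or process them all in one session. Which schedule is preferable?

**Review.** Staggering usually raises fears of batch effects, but each hamster provides its own control.

What concerns me is staking a cohort on diseased tissue being as clean as healthy tissue. Filtration deals with organisms in the solutions and leaves untouched any that are living in the specimen.

In mice fed the amino acid-defined form of this diet, liver preparations can be routinely contaminated although chow preparations are not, probably by bacteria that have crossed from the intestine. Should hamsters behave likewise, a single session could forfeit all twelve.

Take the first schedule, adding a chow animal and a buffer-only well. Split each liver before digestion if your method allows. Give one portion 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin in every buffer from digestion onward, plus antibiotics in culture. Inspect daily. Bacteria confined to the untreated diet portion would justify this mouse regimen for the whole cohort.

Use that week to examine the cells as well. The fibrotic mouse livers yield delicate, green-autofluorescent cells that look stellate yet remain full of droplets, so check any hamster counterparts with desmin and macrophage markers before excluding them.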